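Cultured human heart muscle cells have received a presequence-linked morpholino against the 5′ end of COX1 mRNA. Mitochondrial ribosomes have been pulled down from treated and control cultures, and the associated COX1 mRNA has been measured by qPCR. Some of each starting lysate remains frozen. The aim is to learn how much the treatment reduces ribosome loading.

Comparing bound RNA directly assumes constant transcript abundance, yet blocking morpholinos can rapidly deplete COX1 mRNA in human cells. Bound RNA equals total RNA times the fraction loaded, so:

Loading fold change = bound fold change ÷ input fold change.

Measure input from those lysates, favor early samples, and confirm silencing by labeling new proteins. Neither internal-site morpholinos nor isolated mitochondria show the depletion, so they cannot supply this correction. Impaired translation may cause it, but ribosome inhibitors give conflicting results between labs. Check every target in your own cells.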